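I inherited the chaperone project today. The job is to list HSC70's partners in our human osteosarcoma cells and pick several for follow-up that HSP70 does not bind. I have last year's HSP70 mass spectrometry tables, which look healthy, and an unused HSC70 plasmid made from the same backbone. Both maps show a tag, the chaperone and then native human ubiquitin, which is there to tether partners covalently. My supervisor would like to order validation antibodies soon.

The word "native" on those maps bothers me, because it means ubiquitin still has lysine 48. HSP70 gets away with that in a UBAIT fusion, but from HSC70 I should expect next to no hits. Presumably K48 chains form and the proteasome consumes the trapped complexes. Last year's tables therefore offer no reassurance.

The antibodies can wait while I make K48R versions. I need both, since otherwise anything unique to HSC70 could reflect the ubiquitin change.

I will also clone ubiquitin alone and ΔGG controls without the terminal diglycine, then check that ladders appear with active baits and vanish with ΔGG. Each chaperone needs about twelve active and twelve control preparations, all denatured. I will compare bait-normalized means, permute labels 1,000 times, cut at a 5% false discovery rate and drop whatever ubiquitin alone catches. HOP, HIP and HSP90 ought to turn up, and only repeatable candidates get antibodies.

The evidence behind this is narrow, and our line could differ. I will cross-check my favorites by proximity biotinylation.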